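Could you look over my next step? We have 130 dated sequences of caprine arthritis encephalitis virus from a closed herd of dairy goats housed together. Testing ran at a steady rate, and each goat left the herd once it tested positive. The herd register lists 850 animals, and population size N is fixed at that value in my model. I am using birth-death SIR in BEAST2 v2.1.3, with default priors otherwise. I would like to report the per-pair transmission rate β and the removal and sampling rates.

A hasty answer would scale your β up tenfold, correcting for a problem that belongs to a different analysis. That problem arises when N and β are both estimated from sequences. Early growth depends on βN, so the two trade off, and v2.1.3 with default priors can put N about five times too high and β about ten times too low. Approximate Bayesian computation with a tree-shape kernel then tends to recover that pair better, though it is less accurate for removal and sampling.

Your N is fixed from the register, so it cannot drift upward in exchange for a smaller β. Go ahead with BEAST2.

Run replicate chains from different starting values, discard the burn-in, and confirm that they agree and have adequate effective sample sizes. Compare the posteriors with their priors. Then report medians and credible intervals for all three rates, stating that they are conditional on N = 850.

Experience with this model's accuracy is sparse and differs among groups, so confirm that your setup recovers known rates from a few simulated alignments.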